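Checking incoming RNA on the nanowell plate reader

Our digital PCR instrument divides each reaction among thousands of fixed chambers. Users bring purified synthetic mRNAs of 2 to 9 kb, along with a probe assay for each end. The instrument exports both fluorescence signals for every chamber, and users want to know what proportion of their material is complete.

1. Run RNA of known integrity first. One-step and two-step workflows can both exaggerate fragmentation, labs differ for unknown reasons, and chambers need their own validation.
2. Partition the RNA, then reverse transcribe. In droplets, this can approach electrophoresis around 9 kb, where prior hexamer or oligo(dT) copying can disconnect the ends.
3. Calculate linked copies as λ(5′) + λ(3′) − λ(either), with each λ = −ln(1 − positive fraction), to discount coincidences.
4. For overlapping cellular transcripts, instead partition SuperScript IV cDNA made with one gene-specific 3′ primer, which preserves linkage over nearly 3 kb.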